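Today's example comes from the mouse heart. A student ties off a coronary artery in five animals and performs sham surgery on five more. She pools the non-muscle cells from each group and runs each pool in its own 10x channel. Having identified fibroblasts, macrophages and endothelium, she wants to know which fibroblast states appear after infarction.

Notice that each group is one library, so any library quirk will resemble injury. Cmss1 and Cdk8 can rise across an entire library, slip past mitochondrial and ribosomal filters, and split her fibroblasts. She should withhold them from the variable features, along with Gm42418 and Malat1. To find others, she compares libraries within fibroblasts, macrophages and endothelium before subsetting. Genes shifting over twofold in the same direction everywhere come out too, unless they form a coherent program. The named genes rest on observational evidence, so she should cluster both ways.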